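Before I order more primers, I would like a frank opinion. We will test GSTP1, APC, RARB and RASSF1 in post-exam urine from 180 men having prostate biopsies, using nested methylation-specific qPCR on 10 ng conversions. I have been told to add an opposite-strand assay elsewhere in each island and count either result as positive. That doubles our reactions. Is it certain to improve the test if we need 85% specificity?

No, but it is the right default. In low-input urine, including post-exam urine, such pairs often detect different patients. Combining them adds a few to about 25 percentage points of sensitivity over the better single assay. It costs up to about 20 points of specificity, usually much less, so an individual island usually gains more than it loses. Some pairs are nearly redundant, and the benefit to a complete panel at fixed specificity is unsettled.

Put the two assays on separate regions, each with outer primers under 200 bp apart. Accept either amplification, retain the stronger signal and count each island once. Budget for extra positives among biopsy-negative men, because a cutoff chosen for single assays will tend to let more of them through.

Should a pair disappoint, compare the fraction of cancers its second assay adds with the fraction of controls it adds, and keep it where the cancers justify the cost. Order the four extra assays, and use the lowest count out of four islands that reaches 85% specificity.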